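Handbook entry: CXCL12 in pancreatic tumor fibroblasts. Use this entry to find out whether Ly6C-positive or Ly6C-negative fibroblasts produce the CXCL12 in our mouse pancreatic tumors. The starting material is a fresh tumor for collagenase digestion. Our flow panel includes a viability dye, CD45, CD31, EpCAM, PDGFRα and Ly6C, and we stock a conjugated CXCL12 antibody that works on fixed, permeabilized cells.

1. Keep brefeldin A present through digestion and the following incubation, for about four hours altogether. This holds new CXCL12 inside cells, but does not remove any already attached to receptors or heparan sulfate.

2. Divide every sample between two tubes, and never skip this step. Stain the surface tube for CXCL12 while the cells are intact and cold, then fix and permeabilize. Stain the total tube after permeabilization. The total tube detects protein on both sides of the membrane, so by itself it makes cells that capture CXCL12 resemble producers. Capture can account for over half of a subset's signal, even after collagenase.

3. Match the antibody, concentration and cytometer settings so that the tubes are comparable, and give each its own background control. An isotype cannot replace the surface tube, because captured CXCL12 stains specifically.

4. Subtract background from each subset's median intensity. For each tumor, calculate internal signal = total − surface, and surface fraction = surface ÷ total. Compare subsets on internal signal, since they may capture unequal amounts.

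5. In a spare aliquot, block surface epitopes with unlabeled antibody of the same clone before staining internally. Fixation alters staining, so the subtraction needs this check.

6. Sort both subsets for Cxcl12 qPCR, because internal protein may have been endocytosed.

7. Examine tumor and endothelial cells before naming a main source, as they can also stain.

8. Record a subset as a producer when internal protein and transcript agree. Mostly surface signal with little transcript suggests capture, without excluding some production or identifying the supplier.

The calculation and blocking check are not a validated correction, and the evidence for unequal capture is limited to one chemokine in one tumor model. Let your own surface fractions guide you. If they are negligible, capture matters little.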